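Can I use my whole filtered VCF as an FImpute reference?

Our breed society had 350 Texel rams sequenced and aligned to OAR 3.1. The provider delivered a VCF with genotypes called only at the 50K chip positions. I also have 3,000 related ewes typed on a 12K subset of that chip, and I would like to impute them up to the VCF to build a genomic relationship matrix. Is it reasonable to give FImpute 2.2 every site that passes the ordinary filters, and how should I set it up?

Yes, that is reasonable. The time to hold sites back is when the reference carries the full set of sequence variants. Some short regions then contain a great excess of variants with too few array markers to tell the haplotypes apart. They impute badly, and one of them can stop FImpute on an entire chromosome.

Although your rams were sequenced, their genotypes were called only at chip positions. Your reference therefore has the density of a 50K array, and those crowds of variants are absent. Treat this as ordinary imputation between two chips, with no regional exclusions.

1. Set sequence calls with poor depth or genotype quality to missing. Apply your usual call rate and allele frequency filters, and keep the biallelic autosomal sites.

2. Confirm that the ewes' map also uses OAR 3.1. Reconcile strands and alleles between the chip and the VCF, taking particular care with A/T and C/G markers. This deserves the most attention, because the chip's A and B alleles need not match the VCF's reference and alternate alleles.

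3. Check recorded parents against their offspring by counting opposing homozygotes, and correct any pedigree or sample errors.

4. Code genotypes as 0, 1 or 2, with 5 for missing. Write a map giving each marker's chromosome, position and index on each of the two panels.

5. Run every autosome with all the retained sites and the corrected pedigree.

6. Estimate accuracy by dividing the rams into five groups. Take each group out of the reference in turn, reduce it to the 12K markers and impute it. Correlate the imputed and original genotypes at the hidden sites.

If the accuracy meets the needs of your evaluation, go on to build the relationship matrix from the completed genotypes.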